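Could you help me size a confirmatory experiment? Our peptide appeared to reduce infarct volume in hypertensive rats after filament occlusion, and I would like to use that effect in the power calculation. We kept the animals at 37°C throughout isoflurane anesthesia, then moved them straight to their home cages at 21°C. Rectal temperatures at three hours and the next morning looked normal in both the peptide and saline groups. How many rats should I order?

Your infarct volumes came from rats that probably spent early recovery cold. Isoflurane leaves quickly, but temperature control returns slowly, so even saline animals can fall to about 34.5°C some 45 minutes after waking. By three hours, that could have passed. Fever is no dependable counterweight, as this strain runs around 37–38°C after occlusion even when warmed.

Cooling is neuroprotective and might strengthen your peptide's action, so your effect size may not carry over. That interaction is unproven, and the dip is inferred from rats without stroke, so measure before ordering.

Pilot sham and stroke animals under your old conditions and with cages half on a 37°C mat for six hours. Implant loggers, sample every five minutes for 24 hours, and note cage-side air temperature. Check each rat's lowest value, its timing and the time under 36°C, prolonging warming where necessary.

Then size the study from infarct variability in demonstrably normothermic rats and the smallest benefit worth detecting. For 80% power at two-sided 5% significance, you need about 16 × (standard deviation / difference)² per group.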